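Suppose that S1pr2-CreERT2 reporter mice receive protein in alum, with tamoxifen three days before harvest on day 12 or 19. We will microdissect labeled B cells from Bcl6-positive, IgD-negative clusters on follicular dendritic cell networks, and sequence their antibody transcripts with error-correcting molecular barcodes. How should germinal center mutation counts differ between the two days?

Sequencing errors could mimic mutations, but the barcodes deal with those. A subtler issue is that a lineage label can admit unintended cells, as when T cells carrying a Rorc reporter are counted as innate lymphoid cells.

For that to happen, a second labeled population must enter the sample. It can when memory cells are sorted, because S1pr2-CreERT2 also marks activated cells that never join a germinal center. These may form half of labeled memory, a disputed share that memory studies should check with a division reporter.

Here, however, the cells are cut from germinal centers themselves, identified by anatomy and staining independently of the label. The memory cells that formed elsewhere are left behind. Dissect and sequence as planned, and expect more mutations per sequence on day 19, since they accumulate as the reaction proceeds.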